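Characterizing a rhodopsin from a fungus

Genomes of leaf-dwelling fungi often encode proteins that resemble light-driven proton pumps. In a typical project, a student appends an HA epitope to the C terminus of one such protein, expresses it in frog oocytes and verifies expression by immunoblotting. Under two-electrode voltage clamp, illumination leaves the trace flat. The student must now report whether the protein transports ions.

A verdict requires two further constructs, because even a small C-terminal epitope can abolish photocurrent, just as a fluorescent protein can. Prepare the untagged protein first. As this may reach the surface poorly, also prepare a version led by residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, with the Kir2.1 Golgi trafficking signal separating rhodopsin from eYFP. Record both beside the original in sibling oocytes. Many rhodopsins tolerate tags, and support for this remedy is narrow, so let the comparison decide. Continued silence calls for a different assay using untagged protein.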